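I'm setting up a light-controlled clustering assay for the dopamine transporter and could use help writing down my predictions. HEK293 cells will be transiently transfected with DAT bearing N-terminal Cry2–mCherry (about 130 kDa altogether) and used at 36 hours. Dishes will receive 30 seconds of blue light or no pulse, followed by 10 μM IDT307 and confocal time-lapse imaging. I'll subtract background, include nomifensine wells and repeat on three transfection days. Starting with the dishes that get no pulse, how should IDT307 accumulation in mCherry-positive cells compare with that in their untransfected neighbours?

The prediction follows from how the probe works. IDT307 is a cationic DAT substrate that is barely fluorescent in solution and becomes bright after entering cells and binding intracellular structures, particularly mitochondria. HEK293 cells have essentially no native DAT, so untransfected neighbours should take it up only slowly through background routes. DAT needs no clustering to transport substrate.

The main concern is whether the large tag traps DAT inside the cell or disables it. However, the cytoplasmic N-terminus generally tolerates fluorescent protein fusions, while important export determinants lie at the C-terminus. Cry2 adds bulk, and some intracellular retention is likely with transient overexpression. To erase the contrast, though, the tag would have to eliminate nearly all surface activity. Even a severalfold reduction should leave uptake well above the low background. An mCherry rim at the cell edge would support surface delivery, although total red fluorescence will be an imperfect measure of working transporter.

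A second consideration is that the blue light used to image IDT307 can also activate Cry2, so unpulsed dishes may develop clusters during acquisition. This could narrow the later comparison between pulsed and unpulsed dishes, making low laser power and early slopes useful. It is very unlikely to abolish transport or remove the difference from cells with no DAT.

In dishes receiving no pulse, mCherry-positive cells should therefore accumulate IDT307 much faster than their untransfected neighbours. Their intracellular fluorescence should climb steadily over the first few minutes, generally faster in cells with more surface transporter, while the neighbours stay dim. Nomifensine should reduce uptake in the positive cells to near the untransfected level, confirming that the difference is mediated by DAT.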